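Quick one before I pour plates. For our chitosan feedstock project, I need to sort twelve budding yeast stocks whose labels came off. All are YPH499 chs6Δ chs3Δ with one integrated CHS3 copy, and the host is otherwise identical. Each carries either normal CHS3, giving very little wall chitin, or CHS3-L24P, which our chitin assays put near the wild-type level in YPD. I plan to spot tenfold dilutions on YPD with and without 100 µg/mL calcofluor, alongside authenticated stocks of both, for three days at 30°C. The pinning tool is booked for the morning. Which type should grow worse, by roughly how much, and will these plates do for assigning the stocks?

Start with what calcofluor does. It binds chitin as the chains are being laid down and disrupts wall assembly, so cells that make more chitin suffer more. Without Chs6, normal Chs3 is largely held inside the cell, which explains the low chitin and should make those cells resistant. Your assays show that L24P restores chitin to nearly the wild-type level, so it should restore sensitivity too.

Now ask whether a stock could grow badly for some other reason. It might have thawed poorly, or you might have spotted fewer cells, but either problem would also show on plain YPD. That is why you judge each stock against its own untreated spots. Differences in background or gene dosage could also mislead, but your hosts are identical and each has one integrated copy, with no plasmid to lose.

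Next, ask whether the two types could look alike. Chitin levels can depend on the medium, but yours were measured in YPD, the same medium you are plating on. A dose of 100 µg/mL is normally enough to inhibit yeast with wild-type chitin while sparing strains with very little Chs3 activity. If the dye were weak or had precipitated, your authenticated L24P stock would grow well, so you would see the failure before mislabelling anything. A few resistant colonies may appear in a dense spot of a sensitive stock, but these look quite different from even growth down the dilution series.

The L24P stocks should grow worse on calcofluor, probably by a hundredfold to a thousandfold or more, meaning at least two or three dilution spots. Both types should grow similarly on plain YPD. I am confident of the direction and less sure of the exact size. These plates will do, so pour them as planned and assign each stock to the authenticated control it matches.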